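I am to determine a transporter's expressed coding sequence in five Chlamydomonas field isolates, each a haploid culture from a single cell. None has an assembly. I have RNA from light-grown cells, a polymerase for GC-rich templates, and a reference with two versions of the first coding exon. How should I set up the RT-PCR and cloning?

Mixed alleles are the obvious worry, but clonal haploids dispose of that. What remains is that I would be judging several possible sequences through one recognition step, and such steps consistently shortchange some targets. In probe-based single-cell assays, one of a gene's probes can give almost all its counts, possibly through better binding or access.

My forward primer could be equally partial. If both first exons are used, the awkward transcript would read low, and I might record a minor form as the only one.

I know that in plants, duplicated first exons with different 5′ untranslated regions can make the majority clone depend on the primer. For algae I can only suspect it. So every isolate gets two non-overlapping forward primers from day one, in separate tubes with a common reverse primer. I'll count about twelve clones per tube, and trace any conflict to sequenced genomic copies before I choose.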